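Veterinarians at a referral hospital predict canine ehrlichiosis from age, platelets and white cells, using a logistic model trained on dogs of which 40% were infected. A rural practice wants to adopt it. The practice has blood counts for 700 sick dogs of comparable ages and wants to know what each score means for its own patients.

Each dog's measurements x come from either the infected distribution f₁ or the uninfected distribution f₀. By Bayes' rule, the hospital's prediction p satisfies

p/(1 − p) = [f₁(x)/f₀(x)] × 0.40/0.60.

If those distributions carry over, replacing the prior odds with rural prevalence π gives the local probability q:

q/(1 − q) = [p/(1 − p)] × [π/(1 − π)] × 1.5.

Everything now rests on π. The 700 records reveal only the mixture πf₁ + (1 − π)f₀. Expectation-maximisation solves for π by treating both components as fixed, so if uninfected rural dogs have slightly fewer platelets, it invents infections to explain them. The more the components overlap, the greater the error. Averaging p instead leans towards 40%.

So measure π by confirmatory testing of consecutive eligible dogs, regardless of score. About 100 give ±10 percentage points.

The odds formula also assumes unchanged components, which is unproven for these dogs. Check calibration on separate confirmed animals, refit the intercept and slope on the log odds if needed, and then choose a local cutoff.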